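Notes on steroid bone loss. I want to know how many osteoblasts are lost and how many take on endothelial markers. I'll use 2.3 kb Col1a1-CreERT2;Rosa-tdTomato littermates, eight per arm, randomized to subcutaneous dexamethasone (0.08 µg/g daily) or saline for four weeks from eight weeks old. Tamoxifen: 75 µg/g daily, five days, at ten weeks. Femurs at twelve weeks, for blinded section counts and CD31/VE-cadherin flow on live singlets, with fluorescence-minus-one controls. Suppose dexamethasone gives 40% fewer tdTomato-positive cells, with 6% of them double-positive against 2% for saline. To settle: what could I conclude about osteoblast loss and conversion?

Your label goes on after two weeks of dexamethasone, so it marks whichever cells still drive Col1a1 at ten weeks. Any osteoblast that has already converted and silenced the promoter is invisible. Glucocorticoids also suppress Col1a1 transcription within hours to days, so surviving osteoblasts may carry less CreERT2 when tamoxifen arrives.

Could that explain 40%? A fall in labelling efficiency from, say, 70% to 42% would do it without any cell loss. Your dose is modest, roughly 2 µg per mouse daily, and five tamoxifen doses may buffer some suppression, but you cannot assume recombination saturates. Two weeks of reduced osteoblast recruitment would also shrink the pool available for labelling.

The percentages inherit this problem. For every 100 labelled saline cells, two are double-positive, while dexamethasone gives 60 cells and about 3.6 double-positives. The threefold rise is therefore roughly 1.8-fold in number, assuming comparable recovery, and an unchanged background of two cells would already read 3.3%. The excess of 1.6 cells is tiny beside the 40 missing.

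You could conclude only that fewer cells were labelled and retained, with a larger share staining for endothelial markers. Neither loss nor conversion would be quantified, because the arms label different starting populations. Give tamoxifen at about six weeks, allow a washout, and randomize at eight weeks, collecting a baseline group then. Count labelled cells per bone surface, scoring osteocytes separately, report absolute double-positive numbers, and confirm by imaging that the markers belong to the same cell.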